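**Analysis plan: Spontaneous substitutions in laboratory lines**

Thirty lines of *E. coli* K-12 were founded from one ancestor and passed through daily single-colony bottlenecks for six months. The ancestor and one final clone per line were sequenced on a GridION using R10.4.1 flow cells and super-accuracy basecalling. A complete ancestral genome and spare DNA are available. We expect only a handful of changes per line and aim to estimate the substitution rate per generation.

**Rationale.** Candidate mutations will come from two callers. Clair3's `--haploid_precise` setting can remove true SNPs that it wrongly scores as heterozygous. Most mutations here have just one carrier, so a single omission erases the site from the dataset and lowers the rate, even after recounting Clair3's output. Allowing all heterozygous calls would introduce a larger error in the opposite direction.

**Procedure.**

1. Reads will be aligned to the ancestor at a target depth of 100×.
2. Clair3 will use the appropriate basecalling model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. PACU will independently process identical alignments.
3. Each caller will receive a quality threshold drawn from its score distribution and an initial frequency threshold of 0.8. Short-read thresholds are too severe.
4. The union of sites from both callers and all lines will be recounted in every clone, including the ancestor. Bases lacking a clear majority on each strand will become N.
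5. Discordant sites will be examined by running Clair3 without its haploid option. Heterozygous calls will count only when PACU and the base tallies agree with them.
6. Uniquely mapped repeats at normal coverage will remain callable, as excluding all repeats would waste resolvable mutations.
7. Gubbins will be omitted because these isolated lines have no recombination donor.
8. The rate will equal total substitutions divided by the sum, over lines, of callable sites multiplied by generations.

**Verification.** We will compare positions, alleles and trees from each caller, leaving conflicting branches unresolved. Polished assemblies will be used to inspect doubtful groupings. Because mapping is not universally superior, spare DNA from several clones will provide an Illumina check of both mapping and assembly.

**Limitations.** The mislabelling may vary with software version, and the accuracy of pooling and rescue has not been established. Agreement between callers cannot exclude basecalling errors. Mixed samples will be excluded.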